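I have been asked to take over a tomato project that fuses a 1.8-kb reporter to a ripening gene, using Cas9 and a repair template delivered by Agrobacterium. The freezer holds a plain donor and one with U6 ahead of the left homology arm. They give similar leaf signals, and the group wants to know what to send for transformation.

My first thought is to send the plain donor, but that could leave us with no stable lines. Swapping promoter class is premature too, since opening the duplex may not need a full-length transcript. U6 can do nothing on the left yet help severalfold on the right. I will put it outside the right arm, reading backward through the insert, and compare all three donors in three independent infiltrations with identical Cas9 and guides. I will divide each signal by the plain donor's and send the best. Evidence favoring the right end is thin, so our locus must decide.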